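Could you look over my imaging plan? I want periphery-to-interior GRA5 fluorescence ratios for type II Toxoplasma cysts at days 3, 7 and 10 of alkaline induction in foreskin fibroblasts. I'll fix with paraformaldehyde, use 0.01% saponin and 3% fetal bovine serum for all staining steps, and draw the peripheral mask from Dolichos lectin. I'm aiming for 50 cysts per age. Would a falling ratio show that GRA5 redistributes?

No, your buffer can produce that trend. Continuous saponin wipes out peripheral GRA5 in hardly any day 3 cysts, roughly a fifth at day 7 and most at day 10. Extraction is the leading explanation, with poorer antibody recognition the less likely one.

Split each age into two sets after fixing (4% paraformaldehyde, 10 minutes) and quenching (0.1 M glycine).

Give the first set 0.01% saponin for just 10 minutes, and **use no detergent afterward**. This keeps the peripheral signal. The lectin will outline days 7 and 10 but not day 3, where one option is transmitted light with a bradyzoite reporter for confirmation.

Keep the second set in your present buffer, starting with 30 minutes at room temperature, to show young walls and the interior.

Your denominator needs care too. Interior puncta in the second set could represent dislodged GRA5, or equally a resident pool inaccessible in the first. Make peripheral intensity from the first set your main measurement, and report interior signal separately in place of the ratio.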